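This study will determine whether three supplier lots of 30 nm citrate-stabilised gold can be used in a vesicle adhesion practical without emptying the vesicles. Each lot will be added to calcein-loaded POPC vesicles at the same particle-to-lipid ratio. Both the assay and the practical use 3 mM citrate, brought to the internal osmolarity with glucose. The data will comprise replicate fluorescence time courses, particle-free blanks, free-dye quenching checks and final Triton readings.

Each lot will be compared directly with the blank. An additional medium is needed when NaCl balances the dye, because salt and gold together can cause leakage that a salt-only control misses. Here the osmolyte is glucose, which is non-ionic, so that ambiguity does not arise and the standard analysis applies.

After checking for quenching, we will calculate percentage release as 100 × (F − Fblank)/(FTriton − Fblank) and report each lot's mean and spread. Lots with negligible release over the duration of the practical will be accepted for use in this medium.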